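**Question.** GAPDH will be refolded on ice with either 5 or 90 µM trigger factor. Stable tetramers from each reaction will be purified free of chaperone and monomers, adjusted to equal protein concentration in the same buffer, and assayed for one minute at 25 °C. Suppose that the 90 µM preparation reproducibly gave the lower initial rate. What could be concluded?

**Model answer.** A brief assay after exposure to abundant chaperone raises the possibility that a late start is being read as lost capacity. That error requires some unfinished step to continue beyond the measurement. In an unfractionated refolding mixture, the step is assembly: nearly folded subunits are rebound by trigger factor in the cuvette, so early slopes understate yield, and the steepest linear segment after the lag is needed.

These cuvettes, however, receive purified, stable tetramers. No subunits are waiting for partners, and no chaperone is present to detain them. The initial rates can therefore be compared in the ordinary way. Subtract the blank, divide by the amount of protein, and conclude that the tetramers from the 90 µM reaction have lower specific activity.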